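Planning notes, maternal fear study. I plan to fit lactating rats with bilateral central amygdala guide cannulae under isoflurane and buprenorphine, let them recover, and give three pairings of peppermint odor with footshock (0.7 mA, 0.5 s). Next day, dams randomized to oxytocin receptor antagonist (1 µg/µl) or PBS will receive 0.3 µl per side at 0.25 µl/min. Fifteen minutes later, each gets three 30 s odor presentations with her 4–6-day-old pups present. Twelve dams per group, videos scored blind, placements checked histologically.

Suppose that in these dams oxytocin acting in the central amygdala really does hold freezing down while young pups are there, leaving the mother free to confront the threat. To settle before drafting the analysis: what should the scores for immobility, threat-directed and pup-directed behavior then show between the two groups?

Your immobility score responds to lack of movement, whatever its cause, so a dam crouching quietly over her litter could be counted as freezing. That would matter if controls nursed through much of each presentation, hiding a real difference. Sustained nursing during a shock-paired odor seems unlikely, and you can separate it from tense, motionless posture on video and compare each presentation with the preceding 30 s.

Cannula damage or infusion stress could also alter behavior, since the central amygdala itself supports freezing. To erase the contrast, though, damage would have to largely disable conditioned fear, or handling would have to make controls freeze heavily. Neither is likely with recovered animals and a slow 0.3 µl infusion. Both groups undergo the same procedures, so these would not readily create a difference either.

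If oxytocin there played no part, both groups should freeze little and confront the odor about equally, assuming the pups suppress freezing by another route. Your comparison therefore distinguishes the two possibilities.

On your supposition, expect antagonist dams to show clearly more odor-evoked freezing and less threat-directed behavior, such as approaching the source or pushing bedding at it. PBS dams should freeze little and actively confront it. Pup-directed behavior is less firmly predicted: freezing should displace any active care, but controls occupied with the threat may do little of that anyway, so a small or absent difference would not count against you. Make freezing the primary outcome, and treat reduced confrontation as related evidence, since the behaviors compete for the same time.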